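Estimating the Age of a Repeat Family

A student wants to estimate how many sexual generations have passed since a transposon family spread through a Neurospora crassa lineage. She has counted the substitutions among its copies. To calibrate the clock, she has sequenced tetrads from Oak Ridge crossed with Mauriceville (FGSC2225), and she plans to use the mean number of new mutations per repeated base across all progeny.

New mutations in repeats arise mainly through repeat-induced point mutation (RIP), separately in each parental nucleus before fusion. Mauriceville is largely RIP-deficient even with a proficient mate, gaining a handful of mutations per cycle instead of over a hundred. Pooling therefore halves the clock rate and doubles the inferred age.

Assign mutations to parents by flanking polymorphisms, and check each genome for clustered C-to-T or G-to-A changes. For a proficient lineage, divide only the proficient parent's detection-corrected repeat mutations by its repeated bases and the number of asci. Proficient strains vary, so calibrate with several crosses.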